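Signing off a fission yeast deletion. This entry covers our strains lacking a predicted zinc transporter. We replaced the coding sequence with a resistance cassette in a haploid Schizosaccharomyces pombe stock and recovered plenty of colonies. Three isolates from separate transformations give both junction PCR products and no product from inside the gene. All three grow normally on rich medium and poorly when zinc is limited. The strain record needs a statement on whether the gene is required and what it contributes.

1. Check the parent's ploidy, because it determines what agreement between isolates means. In a heterozygous diploid, separate nulls can all lose heterozygosity along a chromosome, through editing or because only those cells survive, so they need genome-wide comparison with the parent and control edits. This stock is haploid and has no heterozygosity to lose. The ordinary sign-off applies.

2. File the PCR results with a parental control. The junctions place the cassette correctly, and the missing internal product argues against a surviving copy elsewhere.

3. Restreak the isolates and inspect colony sizes. Suppressors and aneuploidy remain possible in haploids, so follow up uneven growth with a backcross or sequencing.

4. Return the intact gene to each isolate, and spot it on low-zinc medium beside the parent and an empty-vector control. Restored growth ties the defect to the deletion.

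5. Record the gene as dispensable on rich medium and, if rescue succeeds, as needed for normal growth when zinc is scarce. Include the media and temperature, since the conclusion covers only the conditions tested.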